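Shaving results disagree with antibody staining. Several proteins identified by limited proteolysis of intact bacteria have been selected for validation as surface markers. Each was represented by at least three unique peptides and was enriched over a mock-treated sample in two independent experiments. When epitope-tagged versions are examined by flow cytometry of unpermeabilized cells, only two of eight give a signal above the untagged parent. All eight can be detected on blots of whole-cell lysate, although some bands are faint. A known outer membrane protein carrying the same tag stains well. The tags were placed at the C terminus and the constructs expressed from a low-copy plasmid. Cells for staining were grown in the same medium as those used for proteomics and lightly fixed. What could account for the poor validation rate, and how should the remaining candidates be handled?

The likeliest cause is an inaccessible tag. Trypsin can cut susceptible exposed loops, whereas the antibody needs the C terminus outside and clear of LPS or capsule. In outer membrane barrels, that terminus is usually periplasmic, and tagging it can disrupt assembly. Map the shaved peptides onto predicted structures and move the tag to an exposed loop or the mature N terminus.

Low expression comes next, especially for the faint bands, and calls for brighter detection or modest induction. Some candidates may also be false positives, because trypsin can cause leakage that the mock misses. Check whether cytoplasmic and periplasmic markers were enriched too. Soluble secreted proteins, such as FlgM in flagellated cells, can also be recovered only with trypsin, so they can beat the mock without being anchored where an antibody could stain them. Fixation is less likely to matter, given the positive control.

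To separate these quickly, treat intact tagged cells with proteinase K (about 100 µg/mL for 20 minutes), stop with PMSF, and blot alongside untreated and lysed cells. Cleavage while a periplasmic control stays intact supports exposure. Also stain permeabilized cells, where a gain in signal indicates a hidden tag, and no signal suggests inadequate sensitivity.

Accept the two positives, provided the stained cells were intact, and treat the other six as unresolved. For any that look secreted, blot concentrated culture supernatant before retagging. Retag those with predicted surface anchors or protease sensitivity first, falling back on surface biotinylation or antibodies against the native protein. Drop those that track lysis markers and fail an independent test.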